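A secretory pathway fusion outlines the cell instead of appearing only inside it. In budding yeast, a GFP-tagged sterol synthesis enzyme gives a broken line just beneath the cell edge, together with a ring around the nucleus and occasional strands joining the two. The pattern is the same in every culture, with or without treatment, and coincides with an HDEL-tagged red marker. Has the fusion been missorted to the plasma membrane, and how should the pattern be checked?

No, this is the normal appearance of yeast endoplasmic reticulum, where most sterol synthesis enzymes live. The broken line is cortical ER just beneath the plasma membrane, the ring is the nuclear envelope, and the strands connect them. Overlap with the HDEL marker already supports that assignment.

For a figure, two checks are enough:

- Take a middle section and trace both channels along the cell edge. Their peaks and gaps should coincide, whereas a plasma membrane protein such as Pma1 would continue across the ER gaps.
- Image each tag alone at the same settings to exclude bleed-through.

If later experiments depend on enzyme activity, confirm that the fusion supports normal growth or sterol composition as the only copy. Otherwise, carry on with the strain as it is.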